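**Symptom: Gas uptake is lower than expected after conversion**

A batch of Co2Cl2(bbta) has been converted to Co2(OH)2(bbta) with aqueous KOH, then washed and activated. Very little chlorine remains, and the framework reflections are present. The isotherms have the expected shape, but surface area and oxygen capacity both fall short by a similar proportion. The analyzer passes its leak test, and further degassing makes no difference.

**Likely cause.** The sample may contain Co(OH)2, which contributes mass but almost no pore space. High hydroxide concentrations are thought to detach cobalt from the linker, so repeating the reaction without air is unlikely to help. Neither chloride loss nor surviving reflections establishes purity.

**Diagnosis.** Reexamine the Cu Kα pattern at about 19°, 32.5° and 38° 2θ. Absent peaks are inconclusive because of cobalt fluorescence and possible amorphous material. Carbon and nitrogen well below 23.25% and 27.11% point to inorganic contamination or leftover water.

**Remedy.** Start again from desolvated chloride material and use plenty of weak base to keep free hydroxide low. For every 100 mg, use 100 mL of 1 M aqueous ammonia at room temperature. Perform three 24-hour soaks, filtering and replacing the solution between them. Wash in daily changes of water for at least three days, until no longer basic. Finish with a methanol rinse, 12 hours of vacuum activation at 160 °C, and nitrogen storage.

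**Confirmation.** Reports are few and inconsistent between laboratories, so compare the new batch's pattern, composition and uptake with the old one's.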